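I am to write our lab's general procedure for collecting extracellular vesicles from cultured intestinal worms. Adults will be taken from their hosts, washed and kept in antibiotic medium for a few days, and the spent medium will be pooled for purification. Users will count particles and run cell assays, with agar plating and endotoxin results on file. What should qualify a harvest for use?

Whatever the species, I'll require a mycoplasma assay on each day's medium. These bacteria rarely show as cloudiness or colonies, are invisible to endotoxin tests and travel with vesicles during isolation. A harvest that has only been plated has unknown status.

For adult Ascaris suum, I'll specify ciprofloxacin, which is needed to keep them out, though reported only in passing. The wash combines it at 10 µg/mL with penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL in 0.9% saline at 37 °C. Four 15-minute soaks precede three one-hour soaks, each freshly replaced. Culture is limited to three days in RPMI-1640 at 37 °C and 5% CO2, with half those doses and daily changes.

That recipe isn't established for other worms, so users whose tests are negative, with valid controls, can keep their own and go on testing. Anyone with a positive must withhold it, confirm by PCR, try the full recipe on fresh worms and retest. A harvest will qualify only by passing both the mycoplasma assay and plating.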